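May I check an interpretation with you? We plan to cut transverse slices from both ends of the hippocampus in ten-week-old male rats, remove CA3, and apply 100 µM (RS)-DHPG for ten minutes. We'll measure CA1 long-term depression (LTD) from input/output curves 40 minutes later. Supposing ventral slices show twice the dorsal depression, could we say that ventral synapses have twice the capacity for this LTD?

You would be inferring the heights of two curves from one point on each. The response at a given dose depends both on how far a tissue can go and on how much drug it needs to get there. Only on the plateau does the second factor drop out, and saturation in some other assay doesn't establish that you are on it.

Although 100 µM nearly saturates receptor assays, it induces only about half-maximal LTD in adult rat CA1. The discrepancy is unexplained. On the limited evidence available, the EC50 is about 120 µM dorsally and 70 µM ventrally, in sagittal and horizontal slices respectively, though transverse slices like yours can show more LTD at 100 µM and their curves may differ. You would risk underestimating both capacities and exaggerating their ratio. Ventral capacity does appear larger, but your result would establish only a doubled response at that concentration.

To compare capacities you need about 1 mM, with 3 mM in dorsal tissue to confirm that the response has levelled off. Going to 200 µM won't do it. Ideally, give separate slices from each end vehicle, 10, 30, 100, 300 or 1,000 µM, add the dorsal 3 mM group, and check that blocking mGlu1 and mGlu5 together prevents the high-dose effect. Fit Hill curves with free slopes, and compare maxima and EC50 values separately by extra sum-of-squares F tests. Quote a capacity ratio only if each region's two highest doses agree and both plateaus are well constrained.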